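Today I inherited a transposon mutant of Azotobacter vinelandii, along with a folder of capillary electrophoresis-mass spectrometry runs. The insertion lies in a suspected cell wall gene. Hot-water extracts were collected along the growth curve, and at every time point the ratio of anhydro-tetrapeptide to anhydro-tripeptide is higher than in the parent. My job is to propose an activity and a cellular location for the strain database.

A missing cytoplasmic L,D-carboxypeptidase would fit, but these fragments reflect the wall that shed them. Losing a periplasmic L,D-transpeptidase could raise the ratio at every time point too. I will search the runs for UDP-MurNAc-tetrapeptide, which should pile up if recycled peptides go untrimmed. I also need sacculus digests, since depleted 3-3 links and tripeptide stems would favor the transpeptidase. Then I will remove the importer AmpG from both strains, where a surviving difference would suggest action before import. Redundant enzymes could muddy this, so the entry stays unresolved until the results agree.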